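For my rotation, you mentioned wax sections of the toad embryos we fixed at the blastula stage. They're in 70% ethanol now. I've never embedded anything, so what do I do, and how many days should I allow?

Allow four days to get sections, plus one for staining.

On day one, after at least 24 hours in 70%, take the embryos through 80% and 95% ethanol for 15 minutes each, then an hour each in absolute ethanol and absolute isopropanol. A little eosin in the 95% makes them easier to see. That evening, in the fume hood, leave them in glass vials of xylene for 12 to 16 hours. Long clearing helps yolky Xenopus embryos cut intact, probably because yolk exchanges solvents slowly, though other toads may differ.

On day two, give three 20 minute changes of wax at 65 °C. Orient them in a mould with a warm needle, with the pigmented pole sideways so sections show the blastocoel, and leave to set.

On day three, cut at 8 to 10 µm, float at 40 °C and dry on charged slides overnight at 37 °C. Day four is for recuts. Practise on a few spare embryos first, checking that the yolk stays in place.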